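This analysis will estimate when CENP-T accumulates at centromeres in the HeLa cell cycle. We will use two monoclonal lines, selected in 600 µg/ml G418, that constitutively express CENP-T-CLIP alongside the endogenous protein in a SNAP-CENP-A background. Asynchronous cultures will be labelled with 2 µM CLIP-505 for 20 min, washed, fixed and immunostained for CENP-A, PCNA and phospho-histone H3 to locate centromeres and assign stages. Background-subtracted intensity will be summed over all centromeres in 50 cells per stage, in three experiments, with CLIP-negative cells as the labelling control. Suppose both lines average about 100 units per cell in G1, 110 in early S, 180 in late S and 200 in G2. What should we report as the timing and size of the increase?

Because you label without a quench, you are measuring the total tagged CENP-T at centromeres at each stage. Summing per cell also means that the separation of sister centromeres into resolvable spots will not itself alter the total.

I would first ask what else the dye labels, since these cells also contain SNAP-CENP-A. Benzylcytosine substrates react only weakly with SNAP, and CLIP-negative cells retaining SNAP-CENP-A would reveal any contribution. CENP-A loads in G1, so cross-labelling would add a roughly constant offset and could not create a late S rise. Likewise, the brief labelling, solvent exposure and washes are too short to shift cell cycle stages appreciably. Fixation and permeabilization could remove loosely bound protein, but all stages share a coverslip, and they would have to strip nearly half the signal selectively from G1 and early S cells to create this pattern. Nothing here suggests that.

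The longer exposures are G418 selection and constitutive expression of the tagged proteins, which could slow growth or disturb division. However, you assign each cell's stage by its markers, so a longer cycle would mainly change how many cells fall in each class. To mislead you, expression would have to move CENP-T recruitment relative to replication itself. Agreement between two clones argues against a clonal oddity, and although it cannot exclude a shared tag effect, stable lines retaining endogenous CENP-T and showing an orderly doubling give little reason to suspect one.

I would report that centromeric CENP-T-CLIP approximately doubles per cell between G1 and G2, with most of the increase occurring between early and late S. Relative to G1, levels are 1.1-fold in early S, 1.8-fold in late S and 2.0-fold in G2, so about 70% of the gain falls in that interval. This is net accumulation of the tagged protein, consistent with supplying the duplicated centromeres before mitosis.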